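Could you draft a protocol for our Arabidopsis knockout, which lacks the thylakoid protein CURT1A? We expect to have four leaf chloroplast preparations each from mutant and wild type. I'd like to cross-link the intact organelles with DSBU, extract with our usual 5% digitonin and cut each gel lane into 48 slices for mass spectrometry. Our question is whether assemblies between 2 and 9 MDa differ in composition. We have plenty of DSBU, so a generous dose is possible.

Keep the dose modest and replace digitonin with SDS. When DSBU comes first, raising it steadily reduces what digitonin recovers, until the lane looks blank at 5 mM. Dodecyl maltoside (DDM) is a weak fallback, giving little at that dose and relatively little above 2 MDa even at 1 mM. Cross-linking after solubilization spares the signal, but wouldn't fix contacts in intact organelles.

1. Isolate mutant and wild-type chloroplasts in parallel and match the input amounts. Reserve some of each without cross-linker.
2. Treat the rest with 1 mM DSBU for 2 hours at room temperature, then set aside portions for step 6.
3. Extract with 1% (w/v) SDS for 20 minutes at room temperature. SDS ordinarily dissociates complexes, but after cross-linking it provides more protein and identified links in your size range than digitonin, DDM or Triton X-100. There is little evidence behind that ranking yet, so verify it with your first preparation.
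4. Load a large-pore gel, with 0.1% SDS in the cathode buffer and no Coomassie in either sample or buffer. These conditions work, though others might do as well.
5. Analyze the slices even if staining is faint, as it tends to be with SDS. Look for known subunits traveling together and for cross-linked peptides toward the top. Some abundant complexes may show no links between subunits.
6. Extract the cross-linked portions with digitonin and DDM, clear them and add SDS. Run them on one gel with the direct SDS extract and an SDS extract of untreated chloroplasts. Additional high-mass material that needs DSBU and appears in the direct extract argues for improved recovery. The same pattern in a mild extract indicates changed migration.
7. State all masses as apparent, since unfolding and the running conditions could make ordinary complexes look huge. Compare genotypes under identical SDS conditions, and follow up differences that recur across your preparations.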